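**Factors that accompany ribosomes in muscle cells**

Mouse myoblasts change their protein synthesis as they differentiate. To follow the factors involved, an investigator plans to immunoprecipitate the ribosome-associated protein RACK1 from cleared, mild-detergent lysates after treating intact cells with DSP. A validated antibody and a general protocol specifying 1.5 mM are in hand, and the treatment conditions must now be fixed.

A pulldown samples only material that survives the clearing spin. Millimolar DSP can render large RNA-protein assemblies insoluble, and preserving them may take about 100-fold less, beyond the reach of a few twofold dilutions. Begin near 10 µM for 30 minutes at room temperature, testing 0.5–100 µM beside an untreated sample. Blot equivalent amounts of reduced pellet and supernatant, and select the highest dose before RACK1 or a known partner shifts toward the pellet. This range is extrapolated from an FMRP fragment, so verify on a non-reducing gel that crosslinks still form.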